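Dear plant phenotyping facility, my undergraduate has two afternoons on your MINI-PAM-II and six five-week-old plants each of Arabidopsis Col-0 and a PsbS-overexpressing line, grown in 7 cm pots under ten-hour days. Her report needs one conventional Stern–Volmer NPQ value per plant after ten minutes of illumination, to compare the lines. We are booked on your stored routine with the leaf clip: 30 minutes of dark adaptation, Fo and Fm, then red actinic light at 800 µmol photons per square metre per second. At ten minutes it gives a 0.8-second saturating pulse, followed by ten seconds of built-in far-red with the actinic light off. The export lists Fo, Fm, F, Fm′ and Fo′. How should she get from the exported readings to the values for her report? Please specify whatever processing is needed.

Conventional Stern–Volmer NPQ compares maximal fluorescence in the dark-adapted leaf with maximal fluorescence in the light, so it requires only Fm and Fm′. Further processing would be justified only if something other than quenching changed those signals enough to distort the comparison.

Chloroplasts moving away from strong light reduce fluorescence and can mimic quenching, but that response is driven by blue light, and this actinic light is red. A change in distance or leaf area would also alter the signal, but the clip holds the same patch for both readings, and fixed differences in chlorophyll content largely cancel in the ratio. Thirty minutes of darkness is standard for relaxing rapid quenching in unstressed plants, and a 0.8-second saturating pulse is normal. The far-red comes after Fm′ has been recorded, so it cannot affect that value. It serves to obtain Fo′, which does not enter this calculation.

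Photosystem I adds a small, nearly constant fluorescence to both maxima, making NPQ somewhat lower than a value for photosystem II alone. The conventional parameter includes that contribution, however, and a similar background in both lines would not reverse their order. Likewise, ten minutes at this irradiance may produce some slowly relaxing quenching alongside the PsbS-dependent component, but total NPQ includes both by definition. Neither calls for a correction.

The exported readings can therefore be used directly, with high confidence. For each plant she should calculate NPQ = (Fm − Fm′)/Fm′, using that plant's dark-adapted Fm and its Fm′ at ten minutes. As an illustration, an Fm of 2,000 and an Fm′ of 500 give an NPQ of 3.0, which has no units. She should then plot the six values for each line with their mean and standard deviation, compare the lines with Welch's t-test, and report the result as NPQ after ten minutes of red light at 800 µmol photons per square metre per second.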